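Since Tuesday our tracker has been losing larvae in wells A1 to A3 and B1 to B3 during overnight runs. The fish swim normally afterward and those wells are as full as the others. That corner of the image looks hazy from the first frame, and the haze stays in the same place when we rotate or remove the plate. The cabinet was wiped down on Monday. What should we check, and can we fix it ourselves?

The likeliest cause is a smear of dried cleaner from Monday's wipe-down, and you can probably fix it yourselves. Haze that remains without the plate is in the cabinet's optics, where it reduces the contrast needed to detect larvae.

Save an image of the empty stage for comparison, then work through these steps:

1. Shine a flashlight at a low angle across the platform or diffuser under that corner, looking for streaks. Lay a printed transparency there too. If the print looks sharp, suspect the surface below it, and if it looks hazy, look above it.
2. With the power off, wipe the affected surface with a microfiber cloth dampened with distilled water, then dry it. Use a little mild detergent for greasy residue. Avoid alcohol and acetone, which can craze acrylic.
3. Inspect the camera lens, infrared filter and any window. Blow off dust, then use lens tissue without moving the focus. Check the manual before touching a mirror or grooved Fresnel lens.
4. Look for liquid trapped beneath the platform, and leave the cabinet open overnight to dry.
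5. Capture a new background reference and test with larvae in those wells.

If the plastic stays cloudy, the cleaner probably damaged it, so ask the manufacturer for a replacement panel. Meanwhile, leave those six wells empty, and exclude them from runs since Tuesday, because lost tracking can be scored as inactivity.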